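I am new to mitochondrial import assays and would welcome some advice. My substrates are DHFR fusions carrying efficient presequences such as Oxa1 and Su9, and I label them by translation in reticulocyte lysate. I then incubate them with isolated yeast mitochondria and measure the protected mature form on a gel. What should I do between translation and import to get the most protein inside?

Do as little as possible. Leave each precursor in its undiluted lysate, add it last to prewarmed mitochondria supplied with ATP and NADH, and mix straight away. Unfolding DHFR by ammonium sulfate precipitation and urea sounds useful, but with strong presequences it can decrease import, probably because it removes lysate factors that guide them to mitochondria. Diluting beforehand also invites aggregation. The evidence covers few constructs, so try one translation both ways under your own conditions, and use urea only where it increases the absolute amount of protected mature protein.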